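In maize Ac transposon display, linear amplification from a specific primer, a few cycles permitting a degenerate walker to bind, and reamplification from their shared tail give discrete bands that are true insertion junctions. Despite the repetitive genome, walker-to-walker products do not take over. Adding ligation or nested primers by default would cost extra steps and oligos for junctions you can recover without them.

A likely explanation is that few molecules of a highly degenerate walker match any given site, and junctions need one such inefficient priming event while background needs two. Specificity could instead come mainly from enriching a multicopy target during the linear phase, so attend to both the specific primer and the permissive cycles.

Here is one recipe that works.

1. Give an outward-facing specific primer, able to anneal at 72°C, a 19-base 5' tail. Build walkers from the same tail, ten degenerate bases and a 3' six-base palindrome. Try several separately.
2. Combine 30–40 ng DNA, 0.2 µM specific primer and 0.3–0.5 µM walker.
3. Run about 20 linear cycles annealing at 72°C, then one to three permissive cycles annealing at 55–65°C.
4. Dilute 20- to 30-fold into a reaction with 0.4 µM tail primer and run 23–29 cycles, annealing and extending at 70–72°C.

The fraction of insertions recovered is unknown, so do not treat the bands as a complete inventory.

Conventional approaches still have their place. If the specific primer also matches an unrelated locus, limiting walker priming cannot exclude those products, so try redesigning it or nesting. If you only need to detect an insertion whose flank is known, use ordinary PCR with two specific primers.

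Specificity is not established for other species, single-copy or very high-copy targets, or other walker designs, so include single-primer controls with any new template or primer. Faint smears in these are acceptable. If the walker alone gives bands, first try fewer permissive cycles or another walker. Bands from the specific primer alone can reflect mispriming or closely spaced inverted copies of the target, so clone and sequence them before redesigning it.

Start with the simple two-round protocol. Run round one with each primer alone and with both, then reamplify all three. When only the pair gives bands, clone and sequence a few, confirm that known sequence continues past the primer into a flank, and proceed without nesting or ligation.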